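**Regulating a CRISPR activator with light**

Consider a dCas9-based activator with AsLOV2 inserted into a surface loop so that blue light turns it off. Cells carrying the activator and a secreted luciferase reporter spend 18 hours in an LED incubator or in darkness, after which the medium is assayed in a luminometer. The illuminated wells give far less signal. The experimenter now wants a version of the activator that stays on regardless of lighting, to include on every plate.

Each reading sums hours of activity, which may magnify any light sensitivity left in a control. Under such exposures, the customary dark mutant C450V and lit mimic I532E/A536E can still switch about twentyfold, where a strong parent exceeds a hundredfold. Preventing the flavin adduct need not prevent signaling. Choose Q513L (full-length phototropin numbering), which disrupts the relay to the Jα helix. Experience varies between laboratories, so test it for the full 18 hours. Its background-subtracted dark/light ratio should be near one, with luminescence resembling the unilluminated parent's.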